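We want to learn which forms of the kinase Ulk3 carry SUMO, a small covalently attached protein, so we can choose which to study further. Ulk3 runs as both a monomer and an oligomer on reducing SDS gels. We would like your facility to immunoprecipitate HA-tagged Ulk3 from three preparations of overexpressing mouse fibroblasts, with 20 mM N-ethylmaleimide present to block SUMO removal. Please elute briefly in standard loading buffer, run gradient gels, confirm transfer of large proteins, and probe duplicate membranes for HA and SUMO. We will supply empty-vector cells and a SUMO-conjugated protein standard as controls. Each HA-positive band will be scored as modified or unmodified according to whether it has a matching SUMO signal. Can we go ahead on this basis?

SUMO usually occupies only a small fraction of a target, and each copy adds roughly 15 to 20 kDa of apparent mass. Modified monomer would therefore run above your main HA band, possibly too faintly to see with anti-HA, and you would score the monomer as unmodified. On a large oligomer, the same addition may not resolve, so the signals would overlap. Subunit number magnifies this bias, since with five percent of subunits modified, about nineteen percent of tetramers would carry SUMO. Identical modification per subunit could thus look oligomer-specific.

The oligomer's survival in reducing SDS also suggests that loading buffer does not fully unfold it. Whatever holds it together could trap other SUMO-bearing proteins, giving a matching signal without any SUMO on Ulk3. Conversely, residual structure could bury SUMO while leaving some HA tags exposed, making a modified oligomer look negative. Empty-vector cells lack the oligomer, and your standard shows only that accessible SUMO is detectable, so neither control settles this.

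Loss of SUMO during handling worries me much less, because 20 mM N-ethylmaleimide rapidly and irreversibly blocks the protease's catalytic cysteine, and the linkage tolerates brief heating. Poor transfer is covered by your check, and antibody chains will show up in the empty-vector lanes.

I would not go ahead with the matching-band score. I am confident it is ambiguous, although I cannot predict which error would dominate. Keep the preparations and gels, with two additions. First, treat a parallel portion with strong denaturant, such as 6 M guanidine, exchange it into compatible buffer before immunoprecipitation, and see whether the oligomer collapses and releases shifted Ulk3. Second, treat half of those washed beads with SUMO protease, to confirm that shifted HA species disappear. That establishes whether Ulk3 itself is modified. Shifted monomer gained on dissociation would point to the oligomer as its source, while an oligomer that stays intact should be recorded as unresolved.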